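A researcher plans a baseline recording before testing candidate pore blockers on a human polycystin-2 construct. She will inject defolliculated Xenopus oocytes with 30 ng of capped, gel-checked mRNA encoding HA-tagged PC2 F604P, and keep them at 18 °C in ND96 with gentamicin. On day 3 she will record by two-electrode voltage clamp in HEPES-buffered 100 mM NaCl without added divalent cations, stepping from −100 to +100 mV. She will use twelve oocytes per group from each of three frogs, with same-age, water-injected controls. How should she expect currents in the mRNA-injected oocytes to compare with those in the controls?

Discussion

The first step is to establish what the construct should do. Wild-type PC2 gives little current at the oocyte surface, because much of it stays inside the cell and the remainder is mostly closed. F604P, however, is a gain-of-function substitution in the S5 helix that favours an open lower gate, and it conducts without PC1 or an agonist. Thirty nanograms of intact, capped mRNA and three days at 18 °C should give ample expression, and a small HA tag is unlikely to interfere.

The second step is to check that the conditions allow conduction. PC2 passes sodium and potassium, while external calcium and magnesium inhibit its inward current. A sodium bath without added divalents therefore supplies a charge carrier and relieves that block. Gentamicin deserves a thought, since polycations can obstruct cation pores, but it is present only during incubation and should wash away in the recording solution.

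The third step is to estimate the background. Removing divalents can open endogenous connexin hemichannels, so water-injected oocytes may show appreciable current, particularly during long depolarisations. Both groups share the same frogs, age, injection wound and bath, however, so this raises both baselines and is unlikely to hide a well-expressed open channel. Calcium entering through PC2 could recruit native chloride channels in the expressing group alone, but this bath offers too little calcium for that to matter. Twelve oocytes per group from each of three frogs should accommodate ordinary variation in leak and expression.

She should therefore expect clearly larger currents in the mRNA-injected oocytes, probably several times those of the controls. Sodium will carry inward current at negative voltages and mainly potassium will carry outward current at positive voltages, with reversal near or somewhat below zero. The direction of the difference is very likely, although its size will vary between frogs, and the baseline recording can go ahead as planned.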